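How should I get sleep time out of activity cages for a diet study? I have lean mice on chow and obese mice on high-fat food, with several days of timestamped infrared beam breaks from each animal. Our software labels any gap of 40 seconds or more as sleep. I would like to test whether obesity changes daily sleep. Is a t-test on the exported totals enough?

Those totals cannot answer your question, whichever test you use. Diet-induced obese mice sleep roughly one to two extra hours a day by EEG, notably during darkness, and beam scoring can make that excess vanish. This surprises people who expect sedentary animals to be credited with too much sleep. Wider bodies might trip beams with smaller movements, but that explanation is untested.

Cutoffs of 20, 30 and 50 seconds fail too, so getting the same null result with each offers no reassurance.

With your present files, compare counts per mouse by light phase and in two-hour bins. Call the outcome locomotor activity, and state that it cannot establish whether sleep differs. Lower counts are no substitute for a sleep measurement, since diet can alter sleep without a corresponding change in movement.

For sleep itself, record EEG/EMG in both groups, checking that the high-fat mice keep gaining weight normally in the recording setup. The evidence is limited to male C57BL/6J mice and supplies no correction factor. To check your own system, record beams and EEG simultaneously in each group and phase.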